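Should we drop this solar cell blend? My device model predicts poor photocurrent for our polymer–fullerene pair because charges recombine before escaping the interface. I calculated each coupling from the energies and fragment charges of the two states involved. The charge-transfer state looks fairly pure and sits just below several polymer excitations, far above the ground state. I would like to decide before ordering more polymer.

Recompute first. Neighboring excitations can inflate two-state recombination couplings 30–100-fold despite a wide gap and good purity. Separation couplings move up or down about threefold at most.

Use multistate fragment charge difference. Diagonalize the donor-minus-acceptor charge matrix spanning the ground state and all low excitations, including bright ones. Transform the Hamiltonian into that basis, then rediagonalize inside the neutral (eigenvalues near 0) and charge-transfer (near ±2) blocks. Interblock elements are your couplings. Add states until they stabilize.

Experience elsewhere is mixed, so compare photocurrents from both treatments before deciding.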